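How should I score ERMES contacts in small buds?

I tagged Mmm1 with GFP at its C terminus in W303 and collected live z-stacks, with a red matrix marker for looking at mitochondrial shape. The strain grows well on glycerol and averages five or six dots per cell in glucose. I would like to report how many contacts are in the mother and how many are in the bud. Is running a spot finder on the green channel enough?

A green-only count could assign a contact to a bud that contains no mitochondrion at all. Mmm1 is anchored in the ER, and with a C-terminal tag, around a quarter of cells have foci that lie away from mitochondria and lack detectable ERMES partners. Glycerol growth will not reveal them. Nor will your average: one stray dot in every fourth cell adds only about 5%. In a small bud, however, that dot can turn zero contacts into one.

Use your red channel as follows:

1. Inspect every green dot in individual slices, since projections can create false overlap.
2. Keep it only if it overlaps or adjoins a mitochondrion. ERMES sits on the surface, so touching is enough. Brightness is not an established substitute for this check.
3. Recount mothers and buds, and report the fractions of dots rejected and cells affected, which may differ in your strain.

Ideally, confirm the retained dots with a second subunit. For new experiments, tag endogenous Mdm12 or Mdm34 at the C terminus and keep the matrix marker.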